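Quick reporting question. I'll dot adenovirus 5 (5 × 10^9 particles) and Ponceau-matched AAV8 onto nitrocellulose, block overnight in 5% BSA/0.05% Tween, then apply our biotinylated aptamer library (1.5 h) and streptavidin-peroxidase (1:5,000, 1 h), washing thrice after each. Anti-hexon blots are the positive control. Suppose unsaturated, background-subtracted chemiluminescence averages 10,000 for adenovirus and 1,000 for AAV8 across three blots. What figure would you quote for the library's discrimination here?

I first wonder whether streptavidin-peroxidase could light up the virus without any aptamer. To erase the difference, it would have to contribute about 9,000 more units on adenovirus than on AAV8. Neither ordinary capsid is biotinylated or has peroxidase activity, and a 1:5,000 conjugate after overnight BSA/Tween blocking and repeated washing should stick only weakly. A library-free strip would measure that contribution, which the anti-hexon blot doesn't, but I see no reason to expect it to dominate. Equal sticking to both spots would actually make the ratio understate the discrimination. Any trace biotin in the BSA would tend to affect the whole membrane.

Then I consider the membrane and loading. Nitrocellulose retains both capsids well, though adsorption may alter some surfaces, so the result applies to blotted virus. The adenovirus dot holds roughly a microgram of protein, enough for Ponceau matching, and the stain washes out. Matching protein means many more of the smaller AAV8 particles, but that is a reasonable basis for comparison provided I state it. Differences in dye uptake are very unlikely to approach tenfold.

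With unsaturated, background-subtracted signals, I would divide 10,000 by 1,000 and quote about tenfold discrimination for adenovirus 5 over AAV8, described as the dot-blot signal ratio at Ponceau-matched protein loading, with the spread of the three per-blot ratios alongside it.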